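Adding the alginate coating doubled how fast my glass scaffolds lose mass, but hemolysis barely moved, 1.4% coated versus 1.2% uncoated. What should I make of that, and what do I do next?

Both results are probably real, but if hemolysis was the usual one to three hour test, you can't yet say the coating makes no difference. Both values are under the 2% nonhemolytic limit in ASTM F756, and a 0.2 point gap is within ordinary assay scatter. However, dissolving glass keeps changing the medium, so scaffolds that match early may differ widely by 24 hours. Mass loss won't tell you which is gentler on cells.

The extra mass loss is probably the alginate itself leaving, since sodium and phosphate in the medium strip its calcium crosslinks. Compare the extra milligrams lost with the coating mass. If they are similar and the gap stops widening, that is your explanation, and you can subtract a coating control or strengthen the crosslinking. If the loss exceeds the coating mass, the glass may be dissolving faster or gaining less apatite because alginate binds calcium, or the coating bath may have weakened struts that now shed fragments.

Next, repeat hemolysis at 1 and 24 hours, each with its own saline control, total lysis control and cell-free scaffold blanks. Report both and compare on the later reading, remembering that closed tubes probably exaggerate damage.

Also soak coated scaffolds, uncoated scaffolds and alginate alone in triplicate, keeping the ratio of glass to medium fixed. At 1, 3, 7 and 14 days, measure dry mass, pH and dissolved silicon, which tracks silicate glass independently of the coating. Filter the medium to catch fragments, and rinse samples briefly in water before drying so salts don't add weight. Without ICP, use a molybdenum blue assay or TGA.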